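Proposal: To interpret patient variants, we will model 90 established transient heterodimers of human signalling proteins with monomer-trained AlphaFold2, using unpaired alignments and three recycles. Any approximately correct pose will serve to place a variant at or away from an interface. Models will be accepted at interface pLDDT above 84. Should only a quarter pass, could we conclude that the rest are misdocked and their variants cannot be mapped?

Review: This paragraph lets a predictor judge its own output, for a purpose that roughly right answers would satisfy. Such a judge may recognise its best work yet give similar marks to passable work and to failures, so rejection need not mean error.

Here the passable work is the medium-accuracy pose, which would locate a variant well enough but may earn only middling interface pLDDT. The rejected three quarters could therefore include usable models, and you would abandon variants that could have been mapped.

Interface energy can separate near-native from incorrect models better than AlphaFold's confidence, probably because the chains in its wrong models often barely touch. Please relax all 90 with Rosetta FastRelax, constraining backbone and side chains to their starting coordinates with ramping off, so that clashes do not dominate. Then run InterfaceAnalyzer with REF15, and treat a cross-interface energy of about −16 Rosetta units or lower as probably correct. High confidence adds support, but middling confidence alone should not disqualify a model with good energy. Other labs report mixed results, so compare both scores and refit the cutoff on similar complexes of known structure before declaring any variant unmappable.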